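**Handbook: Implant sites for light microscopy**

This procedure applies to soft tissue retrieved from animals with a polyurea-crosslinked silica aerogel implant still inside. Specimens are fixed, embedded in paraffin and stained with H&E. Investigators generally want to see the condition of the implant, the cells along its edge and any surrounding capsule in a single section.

1. Log the implant's presence, size and condition at retrieval, so that preparation losses are recognizable.
2. **Mount 5 µm sections on egg albumin-coated glass.** Albumin can retain the aerogel through staining and coverslipping. On poly-L-lysine, silane or Superfrost slides, it readily falls away early in staining, leaving a hole and sometimes taking cells along.
3. Take spares, because the hard implant may cut unevenly.
4. Stain one specimen section and unimplanted aerogel first, because evidence for the coating is sparse. Absence before dewaxing suggests cutting or transfer loss, while disappearance by coverslipping means failed adhesion. Test other formulations, frozen sections and immunostains separately.
5. Recut blocks onto albumin if slides show holes. Otherwise, score only surrounding tissue and mark the implant area and disrupted interface not assessable, since holes alone cannot establish degradation.
6. Give the scorer the coating name and the control, because even unimplanted aerogel stains and can look streaked, patchy or blurred.
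7. Do not report surface contact as ingrowth, because the pores are too small to see.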